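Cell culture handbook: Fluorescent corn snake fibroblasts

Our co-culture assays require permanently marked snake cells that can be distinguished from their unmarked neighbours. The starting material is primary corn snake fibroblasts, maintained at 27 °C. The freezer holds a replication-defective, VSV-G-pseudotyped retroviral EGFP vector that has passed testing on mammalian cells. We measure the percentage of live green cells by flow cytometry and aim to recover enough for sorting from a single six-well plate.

Set the temperature for infection independently of the temperature for growth. Leaving the plate at 27 °C seems gentlest, but a vector derived from a mammalian retrovirus is likely to mark few cells there. Sea turtle fibroblasts withstand a night at 37 °C and transduce much better for it. Support beyond those cells is thin, so the first step is required for each new species or cell type. Biosafety level 2 rules apply throughout.

1. Test 27, 30 and 37 °C in replicate wells, following steps 3–7. Keep the vector lot, amount and contact time fixed so that differences reflect temperature.
2. Accompany each test plate with medium-only and polybrene-only wells. The former expose heat damage, and the latter expose any added chemical toxicity.
3. Raise the cultures at 27 °C to roughly 40% confluence, because they need to be healthy and have space to divide.
4. Dispense 2 mL per well of filtered supernatant diluted 1:1 in complete medium, with polybrene at 4–8 µg/mL to help particles attach.
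5. Hold at 37 °C, or the temperature under test, for 12–20 hours in humidified 5% CO₂. Our default is 16 hours. This step matters most, because it supplies warmth while the vector is acting.
6. Change to 2 mL of fresh medium and move back to 27 °C. Prolonged culture at 37 °C is not known to be safe.
7. Measure fluorescence near day three and on days five to seven, as slow growth can delay the signal.
8. Adopt the condition that leaves the greatest number of viable green cells able to proliferate. A high percentage in a dying well is useless. Where heat causes harm, use fewer hours or 30 °C.
9. Check appearance and karyotype against unmarked cells before banking, to detect changes caused by treatment.

After a weak run, review the infection temperature first, since extra vector or polybrene leaves a cold incubation uncorrected.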